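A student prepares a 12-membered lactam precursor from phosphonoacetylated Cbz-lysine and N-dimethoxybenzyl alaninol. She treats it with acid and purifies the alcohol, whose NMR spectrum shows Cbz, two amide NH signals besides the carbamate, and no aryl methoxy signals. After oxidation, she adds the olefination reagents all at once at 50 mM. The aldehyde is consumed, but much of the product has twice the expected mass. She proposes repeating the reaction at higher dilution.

**What should she do first?** She should dilute as proposed, adding the aldehyde over two hours to reach about 5 mM, because dimer forms when separate chains meet.

**When would the dimethoxybenzyl position be the concern?** It matters when the group occupies the amide beside the aldehyde during closure. There it can prevent cyclization, probably sterically, and belongs on the lysine ε-nitrogen instead.

**Why does that not explain this result?** Her spectrum shows that the group was gone before oxidation. It cannot have obstructed the aldehyde, so the ordinary concentration diagnosis holds.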